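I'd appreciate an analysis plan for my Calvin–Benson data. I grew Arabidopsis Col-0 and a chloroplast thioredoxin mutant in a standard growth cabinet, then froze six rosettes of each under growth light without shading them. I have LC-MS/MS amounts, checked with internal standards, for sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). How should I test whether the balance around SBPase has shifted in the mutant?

Use your measured totals. In cassava and maize, much of the SBP signal can lie outside the active cycle and needs checking with ¹³CO₂. You have Arabidopsis, where SBP labels like its neighbours, so that correction isn't called for.

Calculate SBP:S7P for each rosette, compare the log ratios between genotypes, and report the fold change with its confidence interval. Show both amounts too, so readers can see which moved. A higher ratio would suggest greater restriction at SBPase, although claiming flux control requires measuring how assimilation responds to altered SBPase activity.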